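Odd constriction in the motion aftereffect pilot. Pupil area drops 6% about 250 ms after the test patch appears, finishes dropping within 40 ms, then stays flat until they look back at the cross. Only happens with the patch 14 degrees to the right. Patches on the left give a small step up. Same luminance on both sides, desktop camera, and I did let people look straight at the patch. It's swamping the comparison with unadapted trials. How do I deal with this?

This is almost certainly foreshortening: the pupil looks smaller as the eye turns away from the camera. The timing matches a saccade, and 40 ms is too fast for real constriction. The leftward step up suggests your camera sits left of the recorded eye. Overlay horizontal gaze to confirm that the steps coincide.

Next time, have people hold fixation and reject trials straying beyond about 2 degrees, or present both adapter and test centrally. Either also keeps the test on adapted retina.

To rescue the pilot, rescale area by the ratio just before and after each saccade, and compare adapted and unadapted trials within each side. If people must look over, record steady fixations at each location under constant luminance and derive correction factors for each person.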